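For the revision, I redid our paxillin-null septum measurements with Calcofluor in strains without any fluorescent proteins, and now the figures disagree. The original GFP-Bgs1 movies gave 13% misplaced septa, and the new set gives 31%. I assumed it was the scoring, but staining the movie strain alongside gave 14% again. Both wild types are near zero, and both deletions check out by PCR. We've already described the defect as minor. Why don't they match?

Most likely the tag is masking the defect. GFP-Bgs1 partly suppresses ring sliding and septation defects in pxl1Δ, and your side-by-side staining rules out scoring.

- Without Pxl1, rings slide until Bgs1 lays down primary septum. A more stable or active fusion could anchor them sooner, though that mechanism is unproven. Wild-type septa are already centered, so sharing the tag doesn't cancel its effect.
- Less likely, the movie strain carries a suppressor, or the untagged strain an aggravating mutation. Deletion PCR would miss both.

To confirm, cross the movie strain to untagged wild type and blindly score four or more fresh deletion segregants with and without the tag, about 200 septa each. If rescue follows GFP, the construct or something closely linked is responsible. Otherwise, suspect background. If the results are ambiguous, remake the deletion in both wild types.

For the revision, drop "minor", report both figures by genotype with 31% as the main result, and tell the editor. Recheck other conclusions drawn from those movies, ideally using a ring marker and untagged Bgs1.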